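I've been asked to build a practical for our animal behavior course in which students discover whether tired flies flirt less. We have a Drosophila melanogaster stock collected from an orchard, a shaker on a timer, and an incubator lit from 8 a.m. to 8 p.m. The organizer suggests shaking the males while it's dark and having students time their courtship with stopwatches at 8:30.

That would probably show them nothing, since one night's shaking largely spares morning courtship. Midnight to noon should reduce it, but I want the severe deficit from 16 hours. I'll shake from 8 p.m. to noon, 15 seconds each minute, and test at 12:30.

Students will ask whether the flies are merely battered. I'll give other males identical total shaking, 30 seconds each minute from 4 a.m. to noon. If those court much more, prolonged sleeplessness is implicated.

These timings come from one strain, so I'll rehearse with ours.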